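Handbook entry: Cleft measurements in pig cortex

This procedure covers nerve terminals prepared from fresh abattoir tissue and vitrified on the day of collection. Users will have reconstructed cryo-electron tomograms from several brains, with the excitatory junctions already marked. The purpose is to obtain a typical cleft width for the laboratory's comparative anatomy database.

1. Score postsynaptic membranes as sealed, open or uncertain across all slices, because open patches can sit about 30% farther from the terminal than normal (roughly 40 versus 31 nm).
2. Disregard how well preserved the density looks, because it can survive widening.
3. Summarize the classes separately for each brain, because pooling can inflate the width. Sealed compartments should remain near native spacing, around 32 nm, providing a built-in control.
4. Enter the sealed value after comparison with intact pig synapses, because these provisional figures apply to rats.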